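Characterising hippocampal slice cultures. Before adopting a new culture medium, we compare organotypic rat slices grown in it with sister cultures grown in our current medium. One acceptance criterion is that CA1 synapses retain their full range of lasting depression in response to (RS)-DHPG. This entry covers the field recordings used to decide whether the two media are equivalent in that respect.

The usual test uses 100 µM alone, but that dose is only about half-maximal for LTD in acute adult rat CA1. Matching responses there can conceal different upper limits.

1. Include 1 mM and 3 mM. Adult dorsal tissue has an EC50 of approximately 120 µM and needs about 1 mM for its full response, so merely doubling the usual dose is inadequate.
2. Also run vehicle, 10, 30, 100 and 300 µM. The adult figures are tentative, and cultures may behave differently.
3. Treat each culture once for ten minutes, using drug freshly dissolved in pH-checked saline. Repeated exposure may change the plateau, and weak aqueous stocks dilute the bath.
4. Measure the percentage fall in the gradient of EPSP slope against fibre volley amplitude after 40 minutes. This allows for changing fibre recruitment.
5. Fit a Hill curve for each medium. Compare maxima only when they are well constrained and the top two doses agree, because extrapolated plateaus are unreliable.
6. Check for steady volleys and prevention by combined mGlu1 and mGlu5 antagonists, since selectivity at these doses is unproven.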